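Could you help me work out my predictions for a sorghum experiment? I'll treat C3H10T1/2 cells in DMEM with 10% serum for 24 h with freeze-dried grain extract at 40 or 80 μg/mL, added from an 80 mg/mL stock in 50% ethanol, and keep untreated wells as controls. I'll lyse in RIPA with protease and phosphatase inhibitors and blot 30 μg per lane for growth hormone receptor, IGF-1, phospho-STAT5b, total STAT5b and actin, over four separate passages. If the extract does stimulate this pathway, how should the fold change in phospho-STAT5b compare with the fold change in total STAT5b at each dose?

The total band reports STAT5b abundance, while the phospho band reports abundance multiplied by the fraction phosphorylated. Without activation, the two would stay flat or rise together.

Ethanol is one other possible source of signal, since the controls lack it. However, the dilutions give only 0.025% and 0.05%, which are unlikely to shift STAT5 phosphorylation appreciably. Phospho-Tyr699 antibodies generally also detect STAT5a, but both isoforms respond to JAK2, so this mainly limits the isoform claim.

Timing could hide a signal, because growth hormone responses peak within an hour and are then damped by SOCS feedback. Yet the extract remains present, and increased receptor expression in serum could sustain a modest elevation. A flat result at 24 hours would therefore leave an early pulse untested.

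If the pathway is stimulated at harvest, the phospho-STAT5b fold change should exceed the total STAT5b fold change at both doses, probably by more at 80 μg/mL unless the response has plateaued. Total STAT5b should stay near control or rise modestly. For illustration, a twofold phospho rise with a 1.2-fold total rise means about 1.7-fold more phosphorylation per molecule. Equal rises would indicate more STAT5b with an unchanged fraction activated.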